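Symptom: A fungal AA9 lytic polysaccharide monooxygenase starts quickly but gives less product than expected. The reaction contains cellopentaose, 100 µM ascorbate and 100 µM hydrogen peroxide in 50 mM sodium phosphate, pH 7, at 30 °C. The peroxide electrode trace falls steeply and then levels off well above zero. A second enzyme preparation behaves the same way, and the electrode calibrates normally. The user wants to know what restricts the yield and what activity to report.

Repeat the complete progress curve in MOPS beside phosphate, at matched pH and temperature, and compare initial rate and total turnover separately. Include Bis-Tris as a third buffer. In susceptible enzymes, phosphate slows copper reduction about tenfold and brings on early inactivation while leaving the starting slope nearly intact. Purifying more enzyme will not fix that, and a single endpoint cannot separate speed from lifetime.

Keep ascorbate near 100 µM and H₂O₂ at 50–100 µM. Dilute the enzyme until the initial slope is resolved, which means about 50 nM for a fast one. Then work through these checks.

1. Add fresh enzyme at the plateau. Renewed peroxide consumption indicates inactivation.

2. Vary ascorbate over 25–800 µM, then vary cellopentaose on its own. A buffer difference that grows as either drops suggests limiting reduction. Otherwise slow reduction can go unnoticed, since each reduction typically sustains around twenty cleavages. Beware of high ascorbate, where copper from damaged enzyme can make extra peroxide and inflate yields.

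3. Screen 0–500 mM phosphate in MOPS with 2 µM enzyme, 1 mM 2,6-dimethoxyphenol and 50 µM H₂O₂, taking initial slopes at 469 nm. A decline shows inhibition of this reaction but does not prove slower sugar cleavage.

4. If you can, follow reduction by anaerobic stopped-flow fluorescence in each buffer. Plot the observed rate constant against ascorbate concentration, and take the slope as k_red. Roughly, reduction is not limiting if k_red × [ascorbate] far exceeds v/n, the turnover rate per enzyme divided by cleavages per reduction.

Name the buffer beside every reported value, and never apply a blanket correction. Do not clear phosphate with an assay using only ascorbate and air, because slow peroxide generation usually masks inhibition.

Evidence is limited to very few enzymes at pH 7, so test each one. The substrate and reductant dependence is inferred for phosphate, and protection through radical scavenging by organic buffers remains unproven.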